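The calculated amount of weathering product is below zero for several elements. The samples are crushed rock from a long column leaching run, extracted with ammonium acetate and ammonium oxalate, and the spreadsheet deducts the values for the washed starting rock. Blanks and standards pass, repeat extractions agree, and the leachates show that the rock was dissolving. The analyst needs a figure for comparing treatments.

Stop treating the starting rock as a fixed blank. Freshly crushed rock, notably basalt, can out-yield weathered rock despite sieving and rinsing, probably because reactive fines and damaged surfaces disappear during leaching. The subtraction mixes that loss with any new material, so it neither measures nor excludes precipitation. List initial and final values as acetate-extractable and oxalate-extractable pools. Calculate relative effects as the treatment mean minus the mean of replicated controls leached equally long. Keep negative differences out of release totals, and require independent evidence, such as surface imaging, before claiming secondary phases.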